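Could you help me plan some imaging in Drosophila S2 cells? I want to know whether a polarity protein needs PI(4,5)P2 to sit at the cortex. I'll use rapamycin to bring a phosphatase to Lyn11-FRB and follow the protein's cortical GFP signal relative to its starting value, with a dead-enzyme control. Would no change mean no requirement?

First image your protein with and without Lyn11-FRB, before rapamycin, matching expression, DNA and timing. Compare unnormalized 100 × membrane/(membrane + cytosol), using mean intensities. That anchor lowers at least one protein's membrane localization in COS-7 cells; fly cells need their own check. Your dead-enzyme cells also contain it, and dividing by the starting value conceals any loss.

If the score falls, call a negative inconclusive and test without the anchor: co-express constitutively active 5-phosphatase IV for 14 hours against inactive enzyme and protein alone, verifying depletion in separate reporter wells.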